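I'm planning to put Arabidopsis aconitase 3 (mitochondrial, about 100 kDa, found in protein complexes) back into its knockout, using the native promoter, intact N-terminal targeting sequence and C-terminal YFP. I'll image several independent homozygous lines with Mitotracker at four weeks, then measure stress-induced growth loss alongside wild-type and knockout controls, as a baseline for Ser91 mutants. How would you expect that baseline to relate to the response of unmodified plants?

Your complemented plants will differ from wild type in carrying a tagged protein and in expressing it from a new genomic position. Both differences would be shared in broad terms with the Ser91 mutants, but neither cancels against unmodified plants.

YFP adds about 27 kDa and could hinder folding, iron-sulfur cluster assembly or contacts with partners. Overlap with Mitotracker would establish import without establishing activity. To shift the baseline, though, the tag would have to remove enough function to limit growth under stress. It leaves the targeting sequence free, and membership of a complex does not by itself imply that the C-terminus is buried. A serious defect is possible but is not the likeliest outcome, and your wild-type and knockout controls would expose it as incomplete rescue.

Expression can also vary with insertion site and copy number, even with the native promoter. Modest differences in the amount of a metabolic enzyme usually have small effects on growth, especially with two other aconitases present. A silenced or strongly overexpressing line could mislead you, but should stand out among several independent lines. Dosage matters more for the later comparison, where a poorly expressed Ser91 variant could look functionally impaired.

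I would expect the complemented lines to show mitochondrial YFP and approximately wild-type growth loss under stress, with the knockout's altered response restored towards normal. Some cytosolic signal would not necessarily mean failure, since this isoform also contributes to cytosolic aconitase. Express growth loss relative to each genotype's own unstressed plants, and make sure the knockout separates clearly from wild type under your chosen stress, because otherwise a match says little about rescue. With that separation and rescue in hand, these lines are the right baseline for Ser91 mutants matched for fusion protein abundance.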